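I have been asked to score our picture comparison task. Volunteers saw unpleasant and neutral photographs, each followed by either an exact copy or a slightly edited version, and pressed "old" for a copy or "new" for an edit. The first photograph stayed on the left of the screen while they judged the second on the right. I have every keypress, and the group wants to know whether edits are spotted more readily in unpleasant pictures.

The usual scoring credits "new" to an edited picture, which misleads in memory tests because someone who never retrieves the original gives that answer too. There I would add a "similar" key and score it separately. Here, though, the original was visible throughout each judgment, so nobody had to retrieve it. Two keys are enough. For each person and picture category, I will subtract the proportion of exact copies called "new" from the proportion of edits called "new," then compare unpleasant with neutral pictures in a paired test.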